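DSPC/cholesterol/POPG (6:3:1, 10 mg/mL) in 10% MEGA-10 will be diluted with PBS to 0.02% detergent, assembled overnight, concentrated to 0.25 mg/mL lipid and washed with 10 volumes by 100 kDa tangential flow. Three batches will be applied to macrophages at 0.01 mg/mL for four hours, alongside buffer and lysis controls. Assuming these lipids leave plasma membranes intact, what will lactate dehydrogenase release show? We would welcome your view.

The main thing to consider is whether MEGA-10 reaches your cells. Washing by filtration relies on detergent existing as small monomers that leave membranes readily, which is why it works poorly for low-CMC detergents. MEGA-10 suits it well: its mass is about 350 Da and its CMC is roughly 0.2%, ten times your assembly concentration.

Ten wash volumes would ideally reduce free detergent about 20,000-fold, and dosing dilutes it another 25-fold. Your rigid DSPC/cholesterol bilayers could retain some, but even one detergent molecule per lipid would give only about 15 µM in the well, against a CMC of around 6 to 7 mM. If none were removed at all, the original 10:1 mass ratio would give 0.01%, still about twentyfold below the CMC. Realistic carry-over is far too small to permeabilise cells.

The assay also needs released enzyme to stay active and the optical signal to be readable. Lipid at 0.01 mg/mL should neither bind appreciable enzyme nor add meaningful turbidity.

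I would expect all three batches to give LDH release indistinguishable from the buffer control, within a few percent of zero on the buffer-to-lysis scale. That would support an absence of acute membrane damage at this dose over four hours.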